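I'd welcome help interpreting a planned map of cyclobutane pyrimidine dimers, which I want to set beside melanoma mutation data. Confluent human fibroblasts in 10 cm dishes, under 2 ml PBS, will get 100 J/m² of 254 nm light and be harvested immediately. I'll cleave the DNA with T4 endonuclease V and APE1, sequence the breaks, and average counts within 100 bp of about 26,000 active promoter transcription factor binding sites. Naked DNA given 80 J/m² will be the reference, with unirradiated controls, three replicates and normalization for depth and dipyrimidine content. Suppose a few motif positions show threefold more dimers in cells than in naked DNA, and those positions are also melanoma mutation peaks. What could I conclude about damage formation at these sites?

The obvious reading is that the protein-bound state makes those positions form dimers more readily. Harvesting immediately leaves almost no time for repair, and naked DNA accounts for the intrinsic reactivity of the sequence.

The dose could undo that reading if it distorted the pattern, since 100 J/m² is far more than these cells would normally survive. For that to happen, susceptible sites would have to approach saturation or photoreversal equilibrium, or the factors would have to leave the DNA during exposure. As a rough estimate, your dose makes one dimer every one to a few kilobases. Most copies of any given motif therefore receive no lesion, and even a hotspot is damaged in only a small fraction of molecules. Photoreversal becomes important at doses roughly ten or more times higher, and a brief exposure allows little time for stress responses to rearrange binding. You are in the approximately linear range, where a lower dose would give fewer dimers in much the same places. The 1.25-fold dose difference between cells and naked DNA scales all positions alike and is removed by depth normalization.

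The obvious reading holds. Those positions are about three times more susceptible to dimer formation in cells, most plausibly because bound factors bend or twist adjacent pyrimidines into a favorable geometry. Their coincidence with melanoma peaks supports increased initial damage as a contributor to those mutations.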